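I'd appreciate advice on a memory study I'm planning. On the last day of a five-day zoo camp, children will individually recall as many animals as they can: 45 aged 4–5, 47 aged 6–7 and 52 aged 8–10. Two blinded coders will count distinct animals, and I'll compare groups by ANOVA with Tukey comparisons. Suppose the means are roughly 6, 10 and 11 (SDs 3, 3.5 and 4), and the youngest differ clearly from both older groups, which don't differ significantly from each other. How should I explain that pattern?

Free recall requires children both to have stored the animals and to search memory for them with little outside help. Your ANOVA asks whether the average number retrieved differs by age, and Tukey's comparisons locate the differences using a single pooled estimate of variability.

Because your SDs rise with age, it is reasonable to wonder whether that pooling distorts the result. It would matter if the variances were very different, especially with unequal group sizes, or if a comparison were borderline. Here the largest variance is only about 1.8 times the smallest, and the groups are nearly equal in size. The four-animal gap between the two younger groups has a standard error of roughly 0.74 with pooling and 0.68 without, so it exceeds five standard errors either way. The one-animal gap between the older groups is about 1.3 to 1.4 standard errors either way. Your planned analysis is sound.

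The pattern means that recall improves substantially between ages 4–5 and 6–7, with any further gain by 8–10 being smaller. The first step is large, at about 1.2 standard deviations. It fits the development of episodic memory around the start of school, when children become better at linking things to their context and generating their own retrieval cues, such as thinking through the places they visited. Growing vocabulary and knowledge of animals also make names easier to learn and produce. Offer these as likely contributors, since the counts do not separate them.

Describe the older groups as not detectably different. Their Tukey interval runs from roughly −0.7 to +2.7 animals, which allows for modest continued improvement. You could write: “Children aged 6–7 and 8–10 recalled more animals than those aged 4–5, with no significant difference between the older groups, suggesting that the largest gain in recall over this range occurs around the early school years.”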